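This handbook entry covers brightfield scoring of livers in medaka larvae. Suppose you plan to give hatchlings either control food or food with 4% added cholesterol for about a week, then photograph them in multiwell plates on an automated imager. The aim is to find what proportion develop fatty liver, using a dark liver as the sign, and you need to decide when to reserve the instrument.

The interval between the last meal and imaging is unspecified, and in zebrafish the schedule matters. Zebrafish fed 4% cholesterol from 6 to 13 days post fertilization nearly all show dark livers after 48 hours unfed, while controls remain clear. A day sooner, some quarter to a third look clear. Medaka may behave differently, so establish their timing first.

1. Raise siblings on both diets, feeding twice daily, so that background and handling match.
2. Stop all feeding together. Image some larvae from each diet at 24 hours and the rest at 48 hours, because an early session alone could undercount dark livers.
3. Disable automatic exposure and white balance, which can mask differences. Express mean liver gray value relative to adjacent muscle to allow for uneven lighting.
4. Score coded images so that expectations cannot sway borderline calls.
5. Stain the same larvae with Oil Red O, since darkness needs validating as a sign of lipid in this species.
6. Reserve both days for this pilot. For the main run, adopt the interval that reveals the most lipid-positive livers while leaving controls clear.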